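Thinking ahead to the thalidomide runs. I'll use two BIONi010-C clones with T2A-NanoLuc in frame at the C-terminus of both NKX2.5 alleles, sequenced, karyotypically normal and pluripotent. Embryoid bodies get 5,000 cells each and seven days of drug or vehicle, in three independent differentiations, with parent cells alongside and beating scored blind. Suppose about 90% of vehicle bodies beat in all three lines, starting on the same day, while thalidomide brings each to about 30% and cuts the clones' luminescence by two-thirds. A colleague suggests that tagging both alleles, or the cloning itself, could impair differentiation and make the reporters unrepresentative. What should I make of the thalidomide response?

T2A makes the ribosome skip a peptide bond, so NanoLuc is released as a separate protein and NKX2.5 keeps only a short C-terminal tail. Luminescence therefore follows NKX2.5 expression from its own locus. With both alleles tagged, there is no untagged protein to compensate if that tail interferes, and any clone can carry its own quirks.

For either to matter here, though, the clones would have to behave differently from the parent, with fewer bodies beating, later onset or a different drug response. Instead, both match it at about 90% beating, start on the same day and fall to about 30% with thalidomide, across three differentiations scored blind. The parent was never tagged or put through this cloning, so neither step can explain its response.

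I would take the result as a real inhibition of cardiac differentiation by thalidomide at this dose, faithfully reported by both clones. The two-thirds loss of luminescence agrees with the two-thirds fall in beating bodies, and the reporters are suitable for the planned runs.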